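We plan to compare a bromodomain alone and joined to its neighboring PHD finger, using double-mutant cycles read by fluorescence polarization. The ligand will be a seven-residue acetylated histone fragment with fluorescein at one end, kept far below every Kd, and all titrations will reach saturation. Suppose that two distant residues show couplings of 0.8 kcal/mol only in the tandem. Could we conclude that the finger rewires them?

Ligand depletion is the usual concern with such titrations, but your low probe concentration takes care of it. The harder issue is that you would be drawing a conclusion about a protein from its behavior with a labeled scrap of its partner. Thermodynamic cycles report on the bound system in its entirety, and do not say which member is responsible.

Your two couplings might need the finger and this particular probe together, in which case "the finger rewires them" would claim too much. With minimal labeled peptides, even strong distal couplings can go away when native sequence is added, at almost unchanged affinity. The evidence is thin and the mechanism unknown, so for a bromodomain this is a possibility to test.

As planned, you could conclude only that the constructs differ when bound to a seven-residue, fluorescein-labeled peptide. To go further, repeat those cycles and some near-zero controls in both constructs with a longer histone fragment, keeping the acetylation and substitution the same. Choose an extension that doesn't add a binding site for the finger itself. Attribute the couplings to the finger, for the ligands tested, only if the tandem-minus-isolated differences remain beyond error with both.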